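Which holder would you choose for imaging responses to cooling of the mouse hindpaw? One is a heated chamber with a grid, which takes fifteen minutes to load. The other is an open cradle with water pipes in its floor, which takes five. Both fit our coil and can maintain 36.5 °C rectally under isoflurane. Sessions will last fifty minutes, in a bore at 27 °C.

The two reach the same internal temperature by different means, one limiting heat loss and the other replacing it locally. Local replacement concentrates the entire demand on a little surface, which must then be considerably hotter than the inside. In the open cradle that surface is belly skin, so your supposed response to cooling could be recorded against continuous noxious heat. This might suppress it, though that is unproven for fMRI.

Take the chamber. A conventional cradle can produce 44–47 °C beneath a mouse whose back is about 35 °C. Set the chamber air near 36 °C, calibrate fiber-optic probes inside the magnet, and measure the underside above the pipes as well as the back. Begin stimulating when these and the rectal reading all hold within about 0.5 °C of target.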